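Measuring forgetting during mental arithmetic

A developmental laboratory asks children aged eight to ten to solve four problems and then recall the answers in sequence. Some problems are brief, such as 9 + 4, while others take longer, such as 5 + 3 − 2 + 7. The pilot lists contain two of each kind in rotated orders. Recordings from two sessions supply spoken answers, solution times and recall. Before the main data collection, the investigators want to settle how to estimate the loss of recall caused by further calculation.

Regressing recall on delay alone is inadequate, because children remember the answer to a multi-step problem less well than the answer to a brief one. This holds with positions balanced, although retention starts only after the answer is reached. With two problems of each kind, the longest delays go mostly to the easier answers. Forgetting is understated by roughly the long-problem cost multiplied by the difference between delay conditions in their share of long-problem answers. Matching answer values does not help.

1. Rebuild the lists so that each problem's length is independent of those after it and the number of long problems varies. Otherwise, earlier, own and later lengths cannot all be distinguished. Counterbalance orders across sessions, since children can improve considerably with practice.
2. Count recall as correct when it matches the child's spoken answer, even a miscalculated one.
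3. Tabulate accuracy by position, own length and number of later long problems. Keep only delay contrasts that match on the first two.
4. Fit logit(probability correct) = child intercept + position + session + b × own problem is long + d × later long problems, with position categorical. Here b is the cost to a problem's own answer, and d is forgetting. For a rate per second, replace the count with measured later solution time.
5. Refit without b. A shift in d toward zero or above it suggests masking.
6. Check whether recall errors match intermediate totals more often than equally close numbers. Competition from those totals is a plausible but untested explanation.
7. Inspect the estimates by position and session before pooling, because order effects may differ.

Evidence for the cost is limited and may not carry over to adults or sentence tasks, so estimate b locally. Even the adjusted d combines elapsed time with interference and should not be called pure decay.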